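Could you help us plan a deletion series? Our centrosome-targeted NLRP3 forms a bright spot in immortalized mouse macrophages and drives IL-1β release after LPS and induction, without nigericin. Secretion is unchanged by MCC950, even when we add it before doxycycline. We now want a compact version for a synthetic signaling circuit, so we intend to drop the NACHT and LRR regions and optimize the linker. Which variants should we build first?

Build a full-length Walker A mutant first, and keep NACHT until you have tested it independently of MCC950. Clustering at the centrosome can make wild-type NLRP3 resistant even when the drug is there before the protein, probably by loosening the closed conformation that MCC950 holds. Your whole series could therefore lack the domain that drives your signal.

While cloning, treat the existing line with CY-09 (1.5–6 µM), oridonin (0.5–2.5 µM) and G5 (0.3–1.25 µM). Add LPS and doxycycline 30 minutes afterward, sample at about 11 hours, and plot 100 × treated/vehicle. Run a trimerized pyrin domain in parallel and trust only concentrations that leave it active. Show also that your MCC950 blocks R258W and nigericin-activated wild type.

If the alternative drugs suppress secretion and the ATP-binding mutant is inactive, retain NACHT and try trimming elsewhere. If the fusion ignores every drug and works without ATP binding, the anchor may just be gathering pyrin domains, and your short design is worth building. Few fusions have been characterized this way, so let these checks decide.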